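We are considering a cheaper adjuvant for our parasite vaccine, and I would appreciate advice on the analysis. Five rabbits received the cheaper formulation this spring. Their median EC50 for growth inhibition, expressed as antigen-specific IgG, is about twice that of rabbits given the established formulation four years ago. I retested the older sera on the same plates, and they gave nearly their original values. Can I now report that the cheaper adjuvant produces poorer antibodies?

You can report this only as exploratory. Your retest argues against assay drift, but adjuvant and cohort still changed together. Rabbits vaccinated identically in separate studies can differ two- to threefold in potency per microgram, which could explain your entire gap. Support for that figure is slim, and the shift could go in either direction.

To settle it, randomize a single shipment among both formulations and negative controls. Repeat the established regimen exactly, housing and immunizing everyone together with the same delay before bleeding. Rerunning only the cheaper formulation would leave the problem intact.

Estimate the standard deviation s of log EC50 from your data. Choose n per group so that t × s × √(2/n), with Student's critical t, falls well below your log equivalence margin. Measure specific IgG together, balance the plates, and fit individual EC50s. Base your conclusion on the concurrent geometric mean ratio and its confidence interval.

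Keep the old sera as a separate group. If they reproduce again yet differ from the new established-formulation group, that points to a cohort or vaccine-lot effect.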